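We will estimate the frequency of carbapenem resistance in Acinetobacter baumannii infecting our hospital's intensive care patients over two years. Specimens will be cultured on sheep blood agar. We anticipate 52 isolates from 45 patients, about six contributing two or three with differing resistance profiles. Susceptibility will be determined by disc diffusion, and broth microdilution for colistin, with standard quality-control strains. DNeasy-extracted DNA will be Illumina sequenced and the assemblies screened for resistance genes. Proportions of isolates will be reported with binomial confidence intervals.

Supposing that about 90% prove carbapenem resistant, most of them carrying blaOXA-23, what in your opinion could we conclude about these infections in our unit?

About 90% corresponds to 47 of 52 isolates, with a binomial 95% interval of roughly 79 to 96%. The first concern is that repeat isolates from one patient may be the same strain, counted more than once. Differing resistance profiles make exact duplicates less likely, although one strain can change during treatment. In any case, there are only seven extra isolates. If all seven were resistant, removing them would leave 40 of 45, or 89%, and if they included all five susceptible isolates, the figure would rise to 100%. Repeats can thus shift the estimate and make the interval slightly too narrow, but they cannot explain the predominance of resistance. A first-isolate-per-patient figure is easily reported alongside.

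Different patients may also share a clone through transmission in the unit. That is quite plausible for A. baumannii, and it could make the binomial interval overstate how well these results predict other periods. However, each such patient still had a resistant isolate, so the observed local frequency remains valid. The genomes can show whether one lineage or several are responsible.

The reasonable conclusion is that carbapenem resistance was the rule among A. baumannii from this unit's infected patients over these two years, at about nine isolates in ten. The acquired OXA-23 carbapenemase is the likely main mechanism, given that it is a well-established cause of resistance and agrees with the phenotype. Carbapenems alone would therefore be unreliable empirical treatment when this organism is suspected, and the other susceptibility results, including colistin microdilution, should inform local guidance. The percentage does not by itself establish an outbreak, the incidence of infection or the situation in other hospitals.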